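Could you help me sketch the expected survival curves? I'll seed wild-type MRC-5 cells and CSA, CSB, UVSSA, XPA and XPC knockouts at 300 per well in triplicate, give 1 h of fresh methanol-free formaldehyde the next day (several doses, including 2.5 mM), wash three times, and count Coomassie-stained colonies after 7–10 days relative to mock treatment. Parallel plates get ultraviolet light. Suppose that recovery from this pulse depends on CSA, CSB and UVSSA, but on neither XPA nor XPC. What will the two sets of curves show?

Formaldehyde crosslinks proteins to DNA, stalling RNA polymerase II, which recruits CSB, CSA and UVSSA. Ultraviolet photoproducts are removed by nucleotide excision repair, which uses those three factors in transcribed strands, XPC elsewhere, and XPA in both branches.

Formaldehyde also makes some DNA–DNA crosslinks, but these are unlikely to explain the differences between your lines. Intrastrand lesions need excision repair, so they would sensitise the XPA knockout if they mattered. Interstrand links are handled mainly by the Fanconi pathway, which all six lines retain.

Plot surviving fraction on a log axis against dose, with every line starting at 1. With formaldehyde, expect two clusters: wild type, XPA and XPC decline gently together, while CSA, CSB and UVSSA fall steeply, the gap widening with dose until colonies run out. With ultraviolet light, all five knockouts fall below wild type, typically with XPA steepest, CSA, CSB and UVSSA strongly sensitive, and XPC more moderately so. The clearest contrast is XPA, which tracks wild type after formaldehyde and collapses after ultraviolet light.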